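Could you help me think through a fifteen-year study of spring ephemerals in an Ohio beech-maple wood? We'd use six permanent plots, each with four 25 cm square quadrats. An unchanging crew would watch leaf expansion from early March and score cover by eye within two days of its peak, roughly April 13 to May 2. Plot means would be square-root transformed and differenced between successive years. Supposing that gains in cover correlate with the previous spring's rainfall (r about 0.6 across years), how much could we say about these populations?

Let's start with the calendar, since our survey dates span almost three weeks. Could we be catching different growth stages? That would matter with fixed dates, but we follow leaf expansion and score within two days of its peak. The dates move because the springs do. Cover changes slowly near its maximum, so the remaining error should be small, and it would have to track rainfall to manufacture our correlation.

Next we look at the subtraction. Each gain is this year's value minus last year's, so a wet spring that temporarily suppressed cover would be followed by an apparent gain. For that alone to give 0.6, with otherwise independent years, we'd need a correlation of roughly minus 0.85 between rainfall and same-spring cover. That seems unlikely in a mesic wood unless the plots flood, and we can check it in the same records.

Then we ask how much information we have. All six plots share their weather, so we have fourteen annual changes. A correlation of 0.6 carries a rough 95 percent interval of 0.1 to 0.85, approximate because neighbouring differences share a measurement.

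So we could reasonably say that ephemeral cover in these plots tends to increase after wetter springs, though the strength of the relationship is loosely estimated. That fits plants whose leaves are built from reserves stored the previous season. With 1.5 square metres of cover observations, we couldn't distinguish larger plants from more plants, establish rainfall as the cause, or speak for other woods.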